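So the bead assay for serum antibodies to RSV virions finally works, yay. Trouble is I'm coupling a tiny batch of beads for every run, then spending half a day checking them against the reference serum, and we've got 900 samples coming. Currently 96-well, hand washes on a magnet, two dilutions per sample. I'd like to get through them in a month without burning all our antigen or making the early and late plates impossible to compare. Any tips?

Couple one bead lot for the whole study, provided it keeps, qualify it once, and run the same controls on every plate. That removes both the daily checking and a major source of drift.

The main risk is storage. Prefusion F on unfixed virions can largely vanish within one to three days at 4 °C, so late plates could miss antibodies that early plates detect. Decay may differ with strain and coupling, so test any leftover older beads against fresh ones now. Track binding of a prefusion-specific antibody such as D25 relative to palivizumab, because a reference serum can hide that change.

If your virus is unfixed, pilot fixing a fresh, unsonicated harvest for 12 to 24 hours at room temperature. Try a series around 0.05% actual formaldehyde, since too little allows decay and too much destroys binding. Choose the middle of the range that preserves both signals, dialyze into 550 mM NaCl, store aliquots at −80 °C, and verify inactivation separately. Keep the beads dark at 4 °C in PBS with BSA and azide, without detergent. If they still drift, couple from single-use aliquots as often as needed and bridge lots with 10 to 20 sera.

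At two dilutions in single wells, 40 samples fit on a plate with 16 wells left for standards and controls. That is 23 plates, or about 28 with repeats, so two plates a day, four days a week, leaves time for setup.

Assuming Luminex-style beads, 1,500 per well comes to about 4 million, so couple 5 to 6 million to cover losses. First try your current antigen-to-bead ratio alongside half and a quarter of it, and take the lowest that preserves the reference curve and weak positives. Scale up from one virus stock, or make several familiar-sized batches and pool them.

Give each plate an eight-point reference curve, duplicate high, medium and low controls, and two blanks. Aliquot these sera up front and reserve one lot of detection antibody. Report units relative to the curve, and repeat plates whose controls miss preset limits, typically 20 to 25% from target. Keep each person's visits together and randomize groups across plates.

I would stay with 96 wells and hand washing, unless you can borrow and verify a magnetic washer in the first week. Prepare serum dilution plates the day before. If the first few plates show that one dilution puts about 90% of samples in range, run only that and repeat the rest.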